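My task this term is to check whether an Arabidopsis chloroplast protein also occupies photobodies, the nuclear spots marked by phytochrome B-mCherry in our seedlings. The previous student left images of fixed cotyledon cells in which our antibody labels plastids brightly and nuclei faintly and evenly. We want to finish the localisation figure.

Even nuclear staining could conceal protein that this antibody misses inside photobodies. Staining mCherry would test only penetration. I'll express a GFP fusion lacking the chloroplast transit peptide but retaining the epitopes, then apply our antibody unchanged, detecting it in far-red. At GFP-positive photobodies, I'll compare background-subtracted body-to-nucleoplasm ratios in both channels. If diffuse fusion stains but only GFP is enriched, endogenous recruitment is undetermined. Only if the antibody tracks GFP will I write "no detectable enrichment". The slim evidence for this failure comes from animal cells, so I must check ours.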